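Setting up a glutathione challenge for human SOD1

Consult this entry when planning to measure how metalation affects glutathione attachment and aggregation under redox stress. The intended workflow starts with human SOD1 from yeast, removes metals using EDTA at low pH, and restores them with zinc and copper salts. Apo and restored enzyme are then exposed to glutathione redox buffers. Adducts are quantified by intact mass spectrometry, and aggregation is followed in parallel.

Likely problem: Low adduct levels or absent aggregation in restored enzyme can look like protection by metals. However, this preparation loses most of its free cysteine labeling before any stress is applied. Cysteine that does not accept a label might not accept glutathione either. A full metal complement and good activity do not exclude this.

Cause: Oxidation of cysteine is the probable reason for the labeling loss, but it has not been shown to be permanent or to stop aggregation.

What to check:

1. Before adding glutathione, set aside as-purified, apo and restored samples, and quantify both metals in each.

2. Establish their starting thiol labeling. Make each 0.5 mg/ml in 50 mM MOPS, 0.1 M NaCl and 1% SDS at pH 7, with 3 mM freshly prepared 5 kDa maleimide-PEG. Allow 3 hours at 37 °C, then look for slower bands on SDS-PAGE. Treat this as a comparison among samples, because buried cysteines may be undercounted.

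3. Challenge all three forms, and report adduct yields together with starting labeling and occupancy.

4. If restored enzyme fails to aggregate where as-purified enzyme does, dialyze an unchallenged aliquot extensively against 0.1 M sodium acetate plus 10 mM EDTA, pH 3.8. Confirm that it has lost its metals, and repeat step 2.

5. Repeat the same challenge on this aliquot, using the original apo sample as the positive control for aggregation.

What to do next: Recovery of both aggregation and labeling lets you assign the resistance to metals. Recovery of aggregation alone shows that metals protect an already modified enzyme. If only the control aggregates, consider the restored batch persistently altered. In that case, or whenever its starting labeling is depleted, quantify glutathione attachment on as-purified SOD1 and give its copper and zinc occupancy.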